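A biochemist would naturally assume that a mutant protein which still captures its partner binds it as before. But a fragment of the protein Alix holds its partner, Gag, at two sites. A mutation can break one contact while the other keeps the binding test positive.

A microbiologist might equally trust normal digestion of dyed hide powder. Yet Pseudomonas isolates lacking the regulator LasR can pass that test while digesting casein and elastin poorly, possibly because other proteases attack the hide. Each test reports that something worked, without identifying what.

Exercise

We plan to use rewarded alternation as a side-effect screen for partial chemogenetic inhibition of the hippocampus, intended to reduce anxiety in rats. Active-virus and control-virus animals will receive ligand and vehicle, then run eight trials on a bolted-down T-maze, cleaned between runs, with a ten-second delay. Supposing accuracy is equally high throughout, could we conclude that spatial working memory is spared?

Solution

This screen also accepts several ways of passing, so damage to one may go unrecorded. Memory for room location corresponds to the broken contact, and accuracy to the hide powder reading. Recognition of an arm's appearance or texture, which survives cleaning, is probably the contact that holds. We could therefore declare a treatment harmless when it impairs memory.

Conclude only that standard performance looks preserved, and build a rotated condition into the screen. Using a cross maze blocked into a T, give at least four drug-free rotation sessions first. Turn the maze unpredictably by 90° or 180° in either direction after each sample, keeping the start and scoring tied to the room. Test the virus-by-drug interaction in each condition, and use Bayes factors to distinguish sparing from an inconclusive result.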